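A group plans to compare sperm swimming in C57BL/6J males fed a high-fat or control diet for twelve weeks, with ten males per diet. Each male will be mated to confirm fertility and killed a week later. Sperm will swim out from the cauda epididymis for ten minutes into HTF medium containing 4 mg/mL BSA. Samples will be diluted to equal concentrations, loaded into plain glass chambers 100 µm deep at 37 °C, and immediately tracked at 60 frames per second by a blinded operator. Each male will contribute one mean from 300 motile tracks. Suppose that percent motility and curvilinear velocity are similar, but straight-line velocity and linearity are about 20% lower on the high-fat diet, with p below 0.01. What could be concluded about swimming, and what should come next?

Do I have two findings here? Not really, because linearity is straight-line velocity divided by curvilinear velocity. With the latter unchanged, both describe one result: the heads travel as fast but make less net progress.

Could handling explain it? Concentration and temperature are matched, the operator is blinded, and albumin limits sticking to glass. Mating a week earlier standardizes abstinence, and using one mean per male avoids inflating the sample size.

Is this premature hyperactivation? The medium supports capacitation, but ten minutes is early, and hyperactivation usually raises curvilinear velocity. I consider it unlikely to be the main explanation.

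Does lower linearity mean erratic or weak swimming, then? Not necessarily. It can reflect wider side-to-side head movement or a smoothly curving path. Even in a chamber 100 µm deep, sperm gather near the glass, where they often swim in arcs or circles. A modest change in beat asymmetry, rolling or head shape could tighten those arcs and reduce straight-line velocity at the same speed. Blinding would not remove that effect, and the difference might shrink away from a surface.

Can the existing data separate these possibilities? They largely can. Wider head movement should lower average-path velocity relative to curvilinear velocity, whereas circling should preserve that ratio and produce sustained turning in one direction.

What would I conclude? I am fairly confident that the diet changed trajectory shape and reduced net progress in this chamber, but that does not establish weaker propulsion or impaired progress in the female tract. Next I would reanalyze the recorded tracks, still blinded and over equal durations, for signed path curvature and lateral head displacement, again comparing males. I tentatively expect more curved paths in the high-fat group, and would settle that before pursuing a metabolic mechanism.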